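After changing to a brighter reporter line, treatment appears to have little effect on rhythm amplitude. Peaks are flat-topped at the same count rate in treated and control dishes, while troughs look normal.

Your detector is very probably saturating. A flat top at the same count rate in both groups suggests the brighter line has exceeded its counting range, while the troughs remain within it. That clips the amplitude and could hide a substantial treatment effect.

To check, put a neutral density filter of OD 1 between one bright dish and the detector, and record through the next peak. Counts in the linear range should fall about tenfold. If the peak falls by less and becomes rounded, you have your answer. If it stays flat at a tenth of the height, the plateau is in the light output itself, so try fresh luciferin and fewer cells, although an identical biological ceiling across dishes is unlikely. Look at the raw counts too, in case an export or plotting limit is doing the clipping.

For the repeat, use the same filter on every dish, choosing a strength that keeps the highest peaks below about half the manufacturer's linear limit. Photon counters undercount well before they plateau, so leave room for the surge after a medium change. On a camera or analogue detector, reduce exposure or gain instead, but shorter counting intervals won't help a photon-counting PMT. If filters won't fit, use a dimmer clone or your previous line. I'd avoid dimming the signal by cutting luciferin, which can affect the rhythm you measure.

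The existing recordings should still give you period and phase from the troughs or rising edges. Don't use them for amplitude or damping, or reconstruct the peaks by fitting a sine wave. Later cycles that have fallen well below the ceiling may give a preliminary idea of the effect, provided you compare the same days in both groups.

Include a few treated and control dishes of the old line next time. If only those respond once everything is in range, test a second bright clone, since clones can differ in their responses.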